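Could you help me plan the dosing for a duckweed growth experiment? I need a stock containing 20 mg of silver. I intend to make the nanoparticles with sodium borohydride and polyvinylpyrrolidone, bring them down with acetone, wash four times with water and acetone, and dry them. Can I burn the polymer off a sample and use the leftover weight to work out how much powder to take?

That leftover weight comes from silver plus sodium borate, which remains in powder made your way despite washing and does not burn off. Treat it as a ceiling, or you will underdose the duckweed. Check an X-ray diffraction pattern for the borates tincalconite and borax. Even if neither shows, digest a weighed portion in nitric acid and measure silver by plasma emission spectroscopy, because diffraction overlooks polymer and noncrystalline salt. Divide the silver found by the portion's mass, then divide 20 mg by that fraction and weigh out the result.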